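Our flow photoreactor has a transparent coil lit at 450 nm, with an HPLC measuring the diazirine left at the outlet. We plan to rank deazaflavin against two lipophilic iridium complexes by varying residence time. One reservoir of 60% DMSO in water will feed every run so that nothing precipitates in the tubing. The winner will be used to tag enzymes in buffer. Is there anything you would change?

Give deazaflavin its own feed of phosphate-buffered saline, containing only the roughly 2% DMSO that comes from stocks. In the lit coil it turns DMSO into dimethyl sulfone, which speeds its own breakdown, so your common reservoir would make it look weaker than it is. Keep the iridium complexes in DMSO/water, and match concentrations, light, degassing and residence times. No safe DMSO limit is established, so run deazaflavin in both feeds to see the penalty. Judge it on the buffer result, since that is where you will tag your enzymes.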